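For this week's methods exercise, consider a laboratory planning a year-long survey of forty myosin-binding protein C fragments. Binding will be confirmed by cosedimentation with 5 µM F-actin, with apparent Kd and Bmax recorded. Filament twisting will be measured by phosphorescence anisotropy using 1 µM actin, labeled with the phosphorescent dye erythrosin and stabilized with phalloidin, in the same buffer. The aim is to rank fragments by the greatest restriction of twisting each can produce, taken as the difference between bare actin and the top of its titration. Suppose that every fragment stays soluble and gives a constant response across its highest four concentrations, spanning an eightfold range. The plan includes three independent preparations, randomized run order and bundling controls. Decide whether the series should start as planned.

The first thing I notice is that the two assays use different actin. Erythrosin is a bulky dye, usually attached at Cys374, and I know that myosin-binding protein C contacts that general region. Phalloidin also alters contacts between subunits. Either could shift affinity, and the fivefold difference in actin changes how much free fragment is depleted. If we were calculating occupancy in the optical cuvette from the cosedimentation Kd, we could mistake a weak binder for a weak restrictor.

But we aren't doing that, are we? Each fragment is titrated on the labeled filaments themselves, and its response stays constant over an eightfold range. A substantially unsaturated fragment should still be climbing. A solubility limit could fake that plateau, but everything stays soluble, so this objection falls away.

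What else does phalloidin do? It changes filament mechanics, so it might reduce the restriction left for a fragment to add. Yet every fragment faces the same filament and the same baseline. Some might rank differently on native thin filaments, but that is a separate question. And without phalloidin, an appreciable share of 1 µM actin could be monomeric, letting a fragment raise anisotropy just by promoting polymerization. I would keep it.

Then there's the dye's triplet state, which makes singlet oxygen and could damage the protein. However, oxygen also quenches phosphorescence, so removing it is already part of making the measurement. Binding might change the dye's brightness, but anisotropy is a ratio, and at saturation there is little bare actin left to distort the weighting.

Finally, the fragments themselves can bridge filaments, which would look like restricted twisting. That would worry me most, except that bundling controls are already included. Randomized order keeps a year of drift from tracking fragment identity, and the independent preparations will show which neighboring ranks are really ties.

So none of these objections gives me a reason to change the design, and I'm fairly confident it measures the maximum effect they want to rank. Start the series as planned.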